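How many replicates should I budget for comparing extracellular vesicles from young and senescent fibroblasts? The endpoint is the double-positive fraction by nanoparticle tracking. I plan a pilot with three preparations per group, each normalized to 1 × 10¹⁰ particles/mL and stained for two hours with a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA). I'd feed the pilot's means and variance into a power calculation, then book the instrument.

That calculation will inherit whatever happens when your two labels arrive on the vesicles together. One stain can mask another even though they recognize different things, and because the error is systematic, replication won't average it away.

With your cocktail, ConA can reduce MitoLite positives to nearly nothing, taking the double positives with them. It may obstruct the dye or quench it, though that remains conjecture. Your pilot would then estimate its means and variance from a few stray events. You might book an enormous series, or abandon a real difference as too small to pursue.

Hold off choosing a number, and spend the first session on the staining. Add 1 µL of MitoLite to 10 µL of vesicles and incubate in the dark at room temperature before any ConA goes in. Start with an hour, though the optimum is unknown. Follow with 1 µL of ConA, without washing, and dilute to 1 mL with PBS at about two hours.

From the same preparation, run unstained, single-stained and cocktail aliquots in replicate. For each channel, work out what share of the single-stain positive fraction survives dual staining. With sequential addition, hope for at least two-thirds for MitoLite and three-quarters for ConA. Where the loss is larger than replicate variation, try more time before ConA or a lower ConA dose. Then run your three-per-group pilot with the settled sequential method, and use those values to decide how many replicates to book.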